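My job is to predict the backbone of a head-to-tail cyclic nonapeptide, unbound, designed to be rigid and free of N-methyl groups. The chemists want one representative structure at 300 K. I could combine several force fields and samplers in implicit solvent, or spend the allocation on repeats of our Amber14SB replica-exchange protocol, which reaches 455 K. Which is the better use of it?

Most people would ask whether one structure can represent a peptide at all, but for a rigid design that is a reasonable aim. What bothers me is that the second option checks a method only against itself. Errors built into the method will look like reproducibility. I remember that tests for weak gene flow can agree across small sets of species and then reverse when more are included, possibly owing to blended sequences and poorly estimated population sizes.

My repeats would be those small sets. Each faces the same torsional barriers, and a ring may have to flip neighbouring ψ angles simultaneously to leave a basin. With Amber14SB, 455 K can be too cool for that. I could hand over a reproducibly wrong structure, and later blame the solvent without grounds.

I'll combine protocols, because they tend to fall into different false basins while finding the same native one. That means Amber96 and Amber14SB in generalized Born solvent, each with eight 1 μs replicas and with 10 μs of simulated tempering over 300–500 K. I'll remove the first 10%, merge equal numbers of 300 K frames, and deliver the largest cluster's centroid. If Amber14SB replica exchange favours a cluster of its own, I'll raise only its ceiling and see whether that cluster fades.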